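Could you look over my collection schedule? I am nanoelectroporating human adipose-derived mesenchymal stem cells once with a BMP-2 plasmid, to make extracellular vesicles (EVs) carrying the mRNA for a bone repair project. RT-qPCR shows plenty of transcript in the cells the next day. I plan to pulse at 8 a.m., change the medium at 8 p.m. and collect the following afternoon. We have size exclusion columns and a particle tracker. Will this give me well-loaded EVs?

Your evening medium change could discard your best material. EV mRNA can peak alongside cellular mRNA at about 8 hours, then fall quickly while expression stays high. Particle release peaks later, at about 12 hours. Those timings rest on limited evidence, so run a pilot.

1. Collect and replace the medium every 4 hours from the pulse to 32 hours. Include untreated and buffer-porated cells.
2. Isolate small EVs on your columns and count the particles, N, for each interval.
3. Treat the RNA with DNase and measure BMP-2 copies, M, against a synthetic mRNA standard curve. Run reactions without reverse transcriptase to check whether an early signal is plasmid.
4. At each possible stopping time, calculate yield, ΣM, and pooled loading, ΣM/ΣN. Stop when further intervals bring many particles but few copies.
5. Confirm that the pool contains full-length transcript and makes BMP-2 in recipient cells.

Meanwhile, keep everything from 0 to 16 hours. If copies per EV matter more than total yield, try ending at 8–12 hours.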